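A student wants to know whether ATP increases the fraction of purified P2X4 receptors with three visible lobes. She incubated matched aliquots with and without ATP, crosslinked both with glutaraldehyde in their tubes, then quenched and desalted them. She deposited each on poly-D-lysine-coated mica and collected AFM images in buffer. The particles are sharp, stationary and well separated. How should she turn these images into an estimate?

Start with what determines a particle's appearance. An AFM image reflects the shape that the protein brought to the surface, any subsequent change, and blurring by the tip.

When ATP is added to receptors that are already adsorbed, the entire response must happen on the surface. Polylysine can then make them look slow or inactive, possibly by restraining subunits or sequestering ATP. Such experiments call for weak adsorption on uncoated mica and averaging of the moving particles.

Here, however, ATP exposure and crosslinking both happened in the tube. The coating arrived too late to withhold ligand or delay the response. These are static images, for which polylysine is suitable, so ordinary counting applies.

Suppose each receptor has probability p of appearing three-lobed. Among N independent particles, the lobed count n has mean Np and variance Np(1 − p). Dividing by N gives the estimate f = n/N, with standard error √[f(1 − f)/N]. The procedure follows from this.

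1. Define size limits for intact receptors and a rule for calling three lobes, so that both samples face identical criteria.
2. Hide the sample labels and choose several fields acquired with comparable tips and forces, because resolution affects lobe visibility.
3. Score every eligible particle without imposing symmetry. Keeping only attractive particles would bias the fraction.
4. Calculate f₁ with ATP and f₀ without it. The effect is D = f₁ − f₀.
5. Add the independent variances to obtain SE(D) = √[f₁(1 − f₁)/N₁ + f₀(1 − f₀)/N₀]. With ample counts in each class, D ± 1.96 SE(D) gives an approximate 95% interval.
6. Repeat with independent preparations, since counting error omits variation between batches.

She can keep her existing images and report D as the ATP-associated difference among fixed receptors. Fixation can itself influence shape, and these endpoints establish neither the speed of the change nor dilation of the pore.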